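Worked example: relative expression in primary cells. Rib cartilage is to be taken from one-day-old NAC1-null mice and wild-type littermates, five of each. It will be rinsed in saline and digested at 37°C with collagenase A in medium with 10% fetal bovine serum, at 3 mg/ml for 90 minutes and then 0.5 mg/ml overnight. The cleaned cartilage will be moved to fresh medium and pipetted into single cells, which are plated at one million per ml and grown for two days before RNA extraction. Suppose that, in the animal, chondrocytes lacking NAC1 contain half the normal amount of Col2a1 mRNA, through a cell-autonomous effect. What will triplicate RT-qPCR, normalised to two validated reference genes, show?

The main concern is that chondrocytes on plastic gradually dedifferentiate, losing Col2a1 expression and gaining Col1a1. To erase a twofold difference, this would have to shut down the programme through which NAC1 acts, or affect wild-type cells considerably more than null cells. Substantial dedifferentiation generally develops with prolonged, sparse culture and passaging. These neonatal cells are unpassaged, plated fairly densely and grown for only two days, so they should remain chondrocytes. Any modest proportional decline shared by both genotypes cancels in the ratio.

Contaminating fibroblasts could also dilute Col2a1 relative to the reference genes. However, the first collagenase digestion loosens the surrounding soft tissue, and the cleaned cartilage is transferred before dispersal. Residual contamination should be small and similar between genotypes, far from the imbalance needed to hide a twofold effect.

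Because the effect is cell-autonomous, it should persist after isolation. RT-qPCR should show Col2a1 in null cells at about 0.5 times the wild-type level, corresponding to a normalised Ct roughly one cycle later at near-perfect amplification efficiency. The triplicate wells are averaged to give one value for each of the five mice per genotype.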